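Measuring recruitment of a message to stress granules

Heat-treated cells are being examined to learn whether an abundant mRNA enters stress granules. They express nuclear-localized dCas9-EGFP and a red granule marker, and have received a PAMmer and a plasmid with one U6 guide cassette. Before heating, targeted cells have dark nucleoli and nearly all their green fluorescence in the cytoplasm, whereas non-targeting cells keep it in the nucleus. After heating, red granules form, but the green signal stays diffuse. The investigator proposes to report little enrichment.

Begin by confirming that the reporter labeled cells before treatment. Here it did: fluorescence left the nucleus only with the targeting guide, and the nucleoli were dark.

That check matters because one U6 cassette can be inadequate when dCas9 is strongly expressed, as in some CMV-driven lines. Such cells show bright nucleoli and little specific cytoplasmic labeling, and call for three to six cassettes and, ideally, less protein. These cells show neither sign. Their single cassette is sufficient, and the construct can stay as it is.

Proceed with an ordinary enrichment analysis. Outline granules in the red channel. In each cell, divide mean green intensity within granules by that in nearby cytoplasm, after subtracting background from both. Summarize by independent experiment, and inspect heated non-targeting cells for any redistribution of the reporter itself. A ratio near one supports the investigator's reading.

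Finish with the usual validation, confirming the distribution by smFISH and checking that labeling leaves target RNA and protein levels unaltered. The message can then be reported as showing little granule enrichment under these conditions.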